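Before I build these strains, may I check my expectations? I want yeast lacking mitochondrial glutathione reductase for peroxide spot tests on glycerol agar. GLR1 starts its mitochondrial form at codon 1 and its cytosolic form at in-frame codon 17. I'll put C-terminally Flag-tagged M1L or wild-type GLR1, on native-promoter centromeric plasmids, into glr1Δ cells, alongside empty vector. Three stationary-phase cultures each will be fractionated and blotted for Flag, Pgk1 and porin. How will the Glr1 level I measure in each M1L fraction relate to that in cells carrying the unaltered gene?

Let's follow Glr1 from the message to the blot. With the wild-type gene, some ribosomes start at codon 1 and make the form with the mitochondrial targeting extension, while most of the protein comes from codon 17 and stays in the cytosol. In M1L, ribosomes that would have used the first start scan onward, so we lose the long form and may gain a little of the short one. Since the mitochondrial pool is a small share of the total, that gain should be modest.

Could the mutation also weaken the cytosolic enzyme, so that we blame peroxide sensitivity on the wrong compartment? The changed codon lies upstream of the short form's coding sequence, so that protein is identical in both strains, including its Flag tag. We would need a substantial fall in message level or initiation at codon 17, and removing a competing upstream start gives us little reason to expect either. The cytosolic blot will check this directly.

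Next we follow the protein through fractionation. Stationary-phase cells are harder to spheroplast, but that should cost both strains similar yield. Broken mitochondria release a little wild-type matrix enzyme into the supernatant, which barely affects the large cytosolic pool. Carryover in the other direction matters more, because a little cytosol in the mitochondrial pellet can give a visible Flag band. Pgk1 tells us how much to expect, so a faint band that tracks Pgk1 would not indicate continued import.

We should therefore see M1L cytosolic Glr1, normalised to Pgk1, at about the wild-type level or slightly above. Mitochondrial Glr1, normalised to porin, should be absent or reduced to a trace, against a clear band with the wild-type gene. Whole-cell levels should be similar, and empty vector should give no specific Flag band in either fraction. That pattern would make the strains suitable for your spot tests.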